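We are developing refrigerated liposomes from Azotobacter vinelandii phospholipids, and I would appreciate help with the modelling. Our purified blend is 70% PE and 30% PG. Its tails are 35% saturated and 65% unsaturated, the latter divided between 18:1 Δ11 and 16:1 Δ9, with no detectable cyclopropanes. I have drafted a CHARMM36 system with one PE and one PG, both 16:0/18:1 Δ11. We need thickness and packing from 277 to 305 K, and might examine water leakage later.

You can stay with two species, but make them 70% POPE and 30% DOPG. Only POPE then carries a saturated tail, giving 70 out of every 200 chains, exactly your 35%. Your draft has 50% and might show a refrigerator gel phase that the real blend lacks.

The switch to oleoyl, with its Δ9 double bond, is also intentional. Your short 16:1 chains loosen the natural bilayer. Once they are gone, Δ11 tails alone can pack too neatly even at the right saturation. Shifting the bend toward the chain's centre restores some looseness.

Treat this as a candidate, since labs have had inconsistent success with it. Build a reference containing all your measured species and run both at 277, 285, 295 and 305 K, repeating the coldest runs for a microsecond each. Check that area, thickness and trans dihedral fraction have similar values and temperature slopes. Curvature appearing only in the small model indicates artificial ordering.

Use the reference for leakage. Matching structure does not ensure the right temperature dependence of water permeation.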